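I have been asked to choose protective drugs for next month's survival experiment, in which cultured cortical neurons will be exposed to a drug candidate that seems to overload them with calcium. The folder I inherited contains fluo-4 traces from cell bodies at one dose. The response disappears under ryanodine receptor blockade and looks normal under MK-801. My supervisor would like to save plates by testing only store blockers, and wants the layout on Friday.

Before dropping MK-801, I need to look for influx outside the somata. Their stores can dominate these traces while NMDA receptors admit plenty of calcium, probably along dendrites. I will image several doses with MK-801, store blockade, both and neither, calculating background-subtracted change over baseline separately for neurites, somata and all cellular area. Since neurite imaging is unproven for excluding influx, I will also measure ten-minute ⁴⁵Ca uptake, subtracting matched vehicle or blocker-only controls. If MK-801 reduces evoked uptake, the survival experiment needs MK-801 and combined-blocker arms too.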